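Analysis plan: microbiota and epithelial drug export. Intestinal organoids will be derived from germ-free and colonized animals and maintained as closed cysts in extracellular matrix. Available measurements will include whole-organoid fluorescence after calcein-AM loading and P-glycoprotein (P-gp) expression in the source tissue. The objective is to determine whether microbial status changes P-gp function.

The primary endpoint will be tariquidar-sensitive digoxin efflux across polarized, barrier-verified monolayers, analyzed by animal. We will calculate basolateral-to-apical over apical-to-basolateral permeability under vehicle and inhibitor.

Fluorescence will be reported without inferring any direction of P-gp change. Esterases generate the signal, and colonization can strongly induce them together with P-gp, so better-pumping cultures could appear brighter. Moreover, substrate secreted into a closed lumen remains in the image. Because esterase involvement is not established, we will assay lysate hydrolysis per unit protein, solely to detect confounding and never as a divisor.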